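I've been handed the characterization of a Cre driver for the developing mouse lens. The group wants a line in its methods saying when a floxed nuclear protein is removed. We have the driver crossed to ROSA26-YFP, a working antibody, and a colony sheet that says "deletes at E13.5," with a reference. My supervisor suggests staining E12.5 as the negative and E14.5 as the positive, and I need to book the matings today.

First I need to know whether that reference examined anything younger. A published date tells me only that deletion had happened by then. The testis driver AMH-Cre is a useful warning: it is cited at E14–15, yet can label essentially all Sertoli cells by E12.5, with protein disappearing about a day later. Labs' results for that line are mixed, and its numbers won't transfer to the lens, so I must check ours directly.

I'll stain E12.5 first. If it is labeled, I'll step back a day at a time until I find an unlabeled stage. I'll go later only while labeling is incomplete or protein remains. Controls will carry Cre and reporter with wild-type target alleles.

Using a lens marker independent of our target, I'll count two fractions per embryo: lens cells expressing YFP, and YFP-positive cells lacking protein. These need separate dates because existing RNA and protein outlast excision. PCR on sorted YFP-positive cells will confirm that the target itself recombined.

I'll report two intervals. If I never reach a negative stage, I'll write "recombined by" my earliest one.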